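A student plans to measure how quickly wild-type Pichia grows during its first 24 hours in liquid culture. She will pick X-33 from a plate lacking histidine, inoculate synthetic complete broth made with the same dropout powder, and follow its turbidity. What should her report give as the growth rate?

The broth lacks histidine, and the strain is X-33.

1. Why does that matter if it forms colonies? Colonies show only that growth is possible. X-33 grows more slowly in this broth than with histidine, especially on the first day.

2. What should she change? She should add histidine, keep unsupplemented replicates for comparison, and fit ln(OD) against time after the lag, while growth is exponential.

3. Is the supplemented result a wild-type rate? No, because X-33 retains over 70 mutations from GS115. She should measure their ancestor, Y-11430, for that figure.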